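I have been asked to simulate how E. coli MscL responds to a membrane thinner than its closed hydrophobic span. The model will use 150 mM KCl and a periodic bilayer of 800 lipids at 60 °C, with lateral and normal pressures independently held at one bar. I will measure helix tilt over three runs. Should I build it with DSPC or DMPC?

I would be picking a protein's surroundings from bulk thickness values, and those can mislead when a boundary stops the molecules from adopting their normal spacing. MscL in nanodiscs comes to mind: DSPC assembled cold favours flattened channels, and DMPC does not. The suggested explanation is that a scaffold keeps too few lipids spread over a fixed area.

Does anything hold the area here? There is no scaffold or rim, and pressure coupling lets the box shrink or grow in the membrane plane. Both lipids will also be fluid. Without confinement, each can relax to its normal thickness, and fourteen-carbon chains will make a thinner membrane than eighteen-carbon chains.

I will build with DMPC, equilibrate in the ordinary way, and measure tilt across the three runs as planned.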